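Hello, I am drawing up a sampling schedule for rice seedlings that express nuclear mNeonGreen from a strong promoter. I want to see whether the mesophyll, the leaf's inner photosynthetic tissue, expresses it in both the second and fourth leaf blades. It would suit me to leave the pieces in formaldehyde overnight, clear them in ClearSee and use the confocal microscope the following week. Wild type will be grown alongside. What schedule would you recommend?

Book the microscope for harvest day and image the leaves alive. In rice blade mesophyll, fixation and ClearSee leave nuclear mNeonGreen faint and visible only at cut edges. Overnight fixation does not rescue it, nor does scraping beforehand, so you would miss expressing cells.

Take a fresh 4 cm segment and scrape its upper face two or three times with a razor blade. Mount it in phosphate-buffered saline with that face towards the objective. Confirm that the mesophyll has survived, and score nuclei against scraped wild type at matching depth and settings, since autofluorescent structures remain.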